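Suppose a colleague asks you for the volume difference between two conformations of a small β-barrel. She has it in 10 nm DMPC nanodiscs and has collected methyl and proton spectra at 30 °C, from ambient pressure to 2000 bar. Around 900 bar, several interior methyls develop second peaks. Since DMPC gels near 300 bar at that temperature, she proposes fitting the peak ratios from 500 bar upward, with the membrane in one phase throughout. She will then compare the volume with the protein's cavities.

Before we fit anything, we have to ask where her lipids actually gel. The 300 bar figure leaves out the barrel. Only about four rings of lipid surround it, and simulations suggest that the nearest two remain disordered while ordering farther out is delayed. The disc behaves as though it were ten degrees warmer.

So first, write P ≈ s(T − Tm) + ΔP. The slope is about 60 bar per degree, the protein-free lipid melts near 25 °C, and the protein adds about 600–650 bar. We get 900–950 bar, just where her new peaks appear! Her fit could credit the protein's cavities with volume lost by gelling lipids.

Second, check the temperature. That midpoint sits near the center of her range, so 30 °C serves well.

Third, measure the offset. Our figure comes from one system between 25 and 35 °C, and another protein could change its size or sign. She needs proton spectra of loaded and empty discs every 100 bar, after 15 minutes of settling, to locate each inflection in acyl-chain intensity. Persistently strong signals call for cooling, and initially weak ones call for warming.

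Fourth, confirm gelation, because steady fading proves little. Warming should raise the inflection pressure, and a low-melting unsaturated analog should abolish it.

Fifth, assign phases using the loaded discs. Beyond their transition, the outer lipid is gel and the inner layer is probably fluid-like. I say probably because NMR averages over all the lipids, and the simulations had no scaffold.

Sixth, lay the protein signals over that curve. Gelation can broaden outward-facing methyls and split interior ones into slowly exchanging pairs, so track both populations before invoking relaxation.

Only now can she consider a volume. If the populations switch along with the lipids, a fit across that region describes protein and membrane together, and she cannot read it as a cavity size.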